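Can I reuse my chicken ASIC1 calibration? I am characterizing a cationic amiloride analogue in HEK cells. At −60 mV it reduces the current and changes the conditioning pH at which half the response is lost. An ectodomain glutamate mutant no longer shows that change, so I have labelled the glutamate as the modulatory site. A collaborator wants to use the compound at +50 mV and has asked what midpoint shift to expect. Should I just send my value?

Best answer: Measure it at +50 mV first. A cationic blocker can influence desensitization from within the pore, and depolarization may drive it out. With amiloride on ASIC3, most of the midpoint shift goes away at positive voltage, even though slowed desensitization persists. That does not establish how your pair behaves, but it makes reuse unsafe.

Run interleaved control and drug curves at both potentials, keeping calcium and internal solution identical. Start at pH 8, condition for 20 seconds, and test at pH 6, with compound present only during conditioning. Extend conditioning until the curves stop moving. Sample finely enough to resolve 0.1 pH units, fit Hill curves with free slopes, and compare control-minus-drug midpoints. Assess block and decay at each potential separately, since one effect cannot stand in for another. A shift that fades along with block suggests a pore contribution.

Also inspect your mutant without drug. If its midpoint has already moved substantially, you may have altered desensitization itself while binding remains intact. A pore mutant with normal baseline gating would be a better cross-check.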